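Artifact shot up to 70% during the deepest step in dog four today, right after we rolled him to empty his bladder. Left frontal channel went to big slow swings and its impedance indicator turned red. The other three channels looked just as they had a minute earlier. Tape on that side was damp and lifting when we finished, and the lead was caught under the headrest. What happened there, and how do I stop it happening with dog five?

The left frontal electrode almost certainly pulled partly loose when you rolled him. The trapped lead tugged on tape already weakened by moisture, and the unstable contact produced the slow swings and red impedance. A change caused by anesthetic depth would have appeared in the other channels too, and would not have raised impedance. Their staying clean also clears the shared reference and ground.

For dog five, clip the sites closely, degrease with alcohol and let the skin dry fully before applying fresh electrodes. Cover each with a waterproof film dressing and add a light elastic wrap. Tape a slack loop of lead to the head so any pull lands there, then run the bundle over the headrest with enough length for a roll. Work out where the moisture came from, too. Saliva calls for an absorbent pad and the muzzle slightly lower, while excess gel or wet prep just needs a drier application.

Empty his bladder before baseline, or place a urinary catheter if the protocol allows, so that you needn't turn him during a step. If you must, have one person hold the head and leads, then check impedance and wait for a minute or two of clean signal before restarting the measurement. Keep a spare electrode ready, and switch to subdermal needles if adhesives keep lifting and your system accepts them, noting the change. Before the session, test that left lead with a fresh electrode and a gentle wiggle, and replace it if the signal cuts out, in case it was damaged under the headrest.

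Dog four's deepest step is probably salvageable from the three good channels. Mark the left frontal as bad from the roll until contact was restored, or to the end if it never was. Exclude the monitor's index and suppression ratio over that period as well, since they may draw on that channel, and note the roll as a possible arousing stimulus.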